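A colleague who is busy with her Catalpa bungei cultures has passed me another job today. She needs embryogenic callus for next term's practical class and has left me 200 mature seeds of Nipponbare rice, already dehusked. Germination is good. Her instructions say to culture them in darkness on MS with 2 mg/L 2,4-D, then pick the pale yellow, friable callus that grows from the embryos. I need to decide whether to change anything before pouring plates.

I would distrust this recipe for mature Catalpa bungei embryos. There, 2,4-D with little cytokinin gives brown, dying callus, and the useful tissue is green, compact callus raised on benzyladenine-rich MS, then passed through DKW and back to MS. But these seeds are rice, whose scutellum readily produces embryogenic callus on 2,4-D. The catalpa response gives me no reason to alter an established rice method. I will pour the medium as written, incubate in the dark and subculture the pale yellow, friable nodules as usual.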